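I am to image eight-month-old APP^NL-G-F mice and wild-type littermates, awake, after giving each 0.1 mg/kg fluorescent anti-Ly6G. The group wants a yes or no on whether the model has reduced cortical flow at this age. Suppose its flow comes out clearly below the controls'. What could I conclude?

I would be measuring through a label that binds working cells, and binding can change behaviour. The stain SiR-actin, for instance, can distort living cells, probably by stabilising their filaments. To mislead me, though, the label would have to create the gap.

Low-dose anti-Ly6G pushes the other way. It can lift flow in amyloid mice while leaving wild-types unchanged, probably by weakening neutrophil adhesion. Findings differ between labs, so anyone needing the deficit's size should check against pre-injection flow. I need only its existence, and a gap that survives possible partial rescue is still a gap. I will run the plan unchanged and, given that result, answer yes, describing the values as measured after labelling.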